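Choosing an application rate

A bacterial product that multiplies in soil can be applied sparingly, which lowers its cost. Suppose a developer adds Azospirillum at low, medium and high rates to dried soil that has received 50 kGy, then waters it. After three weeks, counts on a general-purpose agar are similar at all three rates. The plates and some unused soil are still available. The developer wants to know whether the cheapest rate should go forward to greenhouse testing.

The decision depends on whose colonies were counted. Heavy irradiation can leave survivors such as Deinococcus, whose regrowth could produce similar totals at every rate. Test representatives of each colony type by strain-specific PCR, multiply each total by the fraction confirmed as Azospirillum, and compare rates using those figures. Also incubate moistened, uninoculated leftover soil for three weeks, plating periodically and holding plates at least a week. If it yields colonies, repeat with autoclaved, retested soil, since competitors may also suppress the product. Unverified totals cannot justify the cheapest rate.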